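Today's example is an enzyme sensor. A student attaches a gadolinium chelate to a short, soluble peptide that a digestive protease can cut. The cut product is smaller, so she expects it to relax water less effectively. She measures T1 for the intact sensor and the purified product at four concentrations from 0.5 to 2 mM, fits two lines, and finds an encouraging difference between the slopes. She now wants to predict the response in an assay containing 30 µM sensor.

Notice that her weakest standard is more than fifteen times as concentrated as her assay. Carrying a slope down that far assumes that relaxivity survives dilution unchanged. But peptide chelates can stick to one another, even when they are short and hydrophilic. Assemblies tumble slowly, and r1 at millimolar levels can be around twice its dilute value. If the intact sensor associates and the product does not, much of her encouraging difference could vanish at 30 µM. Four closely spaced points may give no warning.

So what should she do? She starts with stocks assayed for gadolinium and, solubility permitting, makes each compound at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM. Then comes the part I want you to remember. Every tube gets its own relaxivity. She takes one over T1 in seconds, subtracts one over the buffer's T1, and divides by the millimolar gadolinium concentration.

She also replicates the buffer and the most dilute tubes. Down there she is subtracting similar numbers, so a one percent rate error grows to around five percent, and a bad blank can manufacture a trend.

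Next she draws r1 against log concentration, with error bars. If the points lie level, one slope is legitimate. If they climb, she reports the curve and states the concentration beside any value. A plateau at the bottom gives the unassociated relaxivity. Without one, her lowest trustworthy value is probably a ceiling on it. Each molecule has one gadolinium, so she can compare the two compounds directly near 30 µM.

For supporting evidence, she could scan a concentrated sample across fields and look for a hump near 40 MHz. Bear in mind that the case for such association is indirect and rests on few compounds. Her sensor may behave perfectly well, and buffer measurements alone will not tell her its contrast in tissue.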